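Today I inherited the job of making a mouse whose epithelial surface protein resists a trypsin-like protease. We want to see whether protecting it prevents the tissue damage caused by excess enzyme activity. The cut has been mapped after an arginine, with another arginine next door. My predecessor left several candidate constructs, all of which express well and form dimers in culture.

I'll change just the mapped arginine to glutamine. Removing its neighbor as a precaution may gain little and could give me a null-like mouse, so I'll consider that only if substantial cutting persists in tissue. Good expression, localization and dimers can't establish function. I need to compare survival, histology and barrier function in otherwise normal homozygotes against wild type and both knockouts. Resembling the protease knockout suggests normal cleavage matters, while resembling the substrate knockout rules out a rescue test. This default comes from one protein, so my animals must confirm it.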